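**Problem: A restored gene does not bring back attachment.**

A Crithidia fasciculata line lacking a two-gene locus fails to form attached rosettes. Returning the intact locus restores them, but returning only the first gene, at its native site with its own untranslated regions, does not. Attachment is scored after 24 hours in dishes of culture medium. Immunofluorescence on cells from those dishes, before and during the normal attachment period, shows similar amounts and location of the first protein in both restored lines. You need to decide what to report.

**Diagnosis.** The first gene alone is insufficient for attachment under these conditions.

Failed rescue becomes hard to interpret when protein is checked in culture but development is scored inside an insect. There, an add-back may make transcript without detectable protein, so gut-derived cells must be stained beside a whole-locus control. Your staining and attachment scores come from the same dishes. You already know that the protein is present where and when it is being asked to work. Rescue by the intact locus also ties the defect to the deleted region.

**Action.** Proceed with the ordinary complementation analysis.

1. Calculate the attached fraction in each dish as attached cells divided by total cells.
2. Compare the single-gene line with the deletion, whole-locus and wild-type lines, treating independent cultures as replicates.
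3. Present the existing staining beside those counts.
4. Report that the first gene is expressed but does not suffice for attachment in this deletion background in culture.

This claim requires no mosquito dissections or redesigned construct. To learn whether the second gene works alone, restore it separately.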